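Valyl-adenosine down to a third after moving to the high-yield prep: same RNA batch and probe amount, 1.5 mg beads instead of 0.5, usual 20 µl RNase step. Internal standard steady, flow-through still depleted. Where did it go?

Most likely it is still on the beads, since surplus beads in a small digest can cost most of the signal. You tripled the solid without increasing the digest, so the RNase has more surface to stick to and less liquid to mix in. Since 0.5 mg already depleted the flow-through, the extra beads had nothing more to capture, and I would go back to that amount. Keep it fixed across samples, or a change in recovery will look like a change in charging.

The exact route of loss is less certain. I would check three possibilities, in this order:

- Digestion is incomplete. If you need 1.5 mg, scale to 60 µl at the same enzyme concentration and keep the beads suspended. This may restore total recovery, although the product will be more dilute.

- The product is released but retained or diluted in the pellet. Spin briefly and remove the last of the wash before digesting, then rinse the beads afterwards and pool. A standard added before digestion largely excludes dilution, and also adsorption if it is labelled valyl-adenosine. One added after bead removal excludes neither.

- The ester has hydrolysed. A larger pellet takes longer to wash and carries more buffer into the digest, which matters if that buffer is neutral or alkaline. Finish with cold ammonium acetate at about pH 5, and acidify promptly after digestion.

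To tell them apart, take a freshly digested 1.5 mg pellet, rinse it with 20 µl of enzyme-free buffer, then digest it again with 20 µl of fresh RNase. Analyse the first digest, rinse and second digest separately, alongside a 0.5 mg prep. A large share in the rinse means retention, while a jump after fresh enzyme means incomplete digestion. If neither recovers it, more free adenosine relative to valyl-adenosine points to hydrolysis. Compare total amounts, measuring the volume you get back, since much more than 20 µl reveals wash carryover.

If the larger format stays poor, go back to parallel 0.5 mg tubes and pool them. For a real gain in yield, increase the RNA input until target appears in the flow-through, and only then raise probe, beads and digest together.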